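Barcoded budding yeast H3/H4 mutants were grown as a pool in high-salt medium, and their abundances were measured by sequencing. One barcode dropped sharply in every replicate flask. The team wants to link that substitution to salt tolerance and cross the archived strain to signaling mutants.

A barcode counts descendants of one stock, so its decline reflects that stock's entire genome. Replicate flasks inherit the same hidden mutations or diploidization, and deeper sequencing cannot remove either.

Isolating the substitution's effect therefore requires new lineages. Integrate the allele into a fresh haploid and compare several independent isolates with an identically made wild type, with and without salt. The defect could vanish or grow, so require recurrence and cosegregation before assigning it.

Because diploidized stocks still mate, producing triploids with poor spore survival, precede any cross with DNA flow cytometry against haploid and diploid references.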